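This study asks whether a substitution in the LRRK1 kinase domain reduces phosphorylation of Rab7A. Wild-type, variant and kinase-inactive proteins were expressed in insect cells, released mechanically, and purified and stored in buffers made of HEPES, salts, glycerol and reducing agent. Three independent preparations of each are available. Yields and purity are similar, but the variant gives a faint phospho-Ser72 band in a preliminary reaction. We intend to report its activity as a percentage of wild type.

Signals in this assay arise when isolated LRRK1 phosphorylates added substrate, so they reflect both the protein and its handling. Handling becomes misleading when LRRK1 is immunoprecipitated from 1% Triton X-100 lysates, which give normal recovery but low activity. Limited evidence favours 0.3% CHAPS or 1% digitonin for such work, and matched lysates can confirm this against recombinant enzyme. Those detergents extract about half as much cellular Rab7A, so the choice depends on the readout.

Our proteins were released mechanically and have never met Triton, and the substrate is added in a known amount. Neither extraction effect applies. We will therefore use the standard analysis, without a detergent comparison.

1. We will assay equal amounts of each preparation with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C, using an enzyme amount that keeps product formation linear.
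2. We will stop the reactions in SDS sample buffer and blot for Rab7A phospho-Ser72, total Rab7A and LRRK1. Each membrane will carry all three proteins, and only unsaturated bands will be quantified.
3. Specific activity will be calculated as (phospho-Rab7A / total Rab7A) / LRRK1 signal.
4. The kinase-inactive value will be subtracted as background. The corrected variant value will then be divided by the corrected wild-type value from the same membrane and multiplied by 100.
5. Technical repeats will be averaged within each preparation. We will show the three independent values with their mean and spread.

A consistent reduction will be read as an effect of the substitution on kinase activity under these conditions. If the variant cannot be distinguished from the inactive control, we will report its activity as below detection.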